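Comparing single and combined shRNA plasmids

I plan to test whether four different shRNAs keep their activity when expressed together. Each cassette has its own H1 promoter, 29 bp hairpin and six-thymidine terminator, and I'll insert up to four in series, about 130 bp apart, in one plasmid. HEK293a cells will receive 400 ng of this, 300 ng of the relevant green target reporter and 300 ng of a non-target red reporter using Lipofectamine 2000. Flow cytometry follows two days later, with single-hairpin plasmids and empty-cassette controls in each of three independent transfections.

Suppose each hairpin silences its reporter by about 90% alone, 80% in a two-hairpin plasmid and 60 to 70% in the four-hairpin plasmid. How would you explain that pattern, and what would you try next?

Remaining reporter rises from 10% to 30–40%, and all four hairpins weaken together, which suggests a shared cause. Different hairpins compete for export, Dicer and Argonaute, so each guide gets a smaller share of the silencing complexes as others are added.

Could the larger plasmid simply deliver fewer copies in 400 ng? Three extra cassettes add roughly 1 kb, reducing copy number by about a fifth to a quarter for a typical backbone. That is too little to triple the remaining signal. Interference between neighbouring H1 promoters could give this pattern, though, and these data do not exclude it.

To separate the explanations, compare each hairpin alone, beside three empty cassettes, and with the other three supplied on separate plasmids, matching cassette copies and total DNA. Weakening beside empty cassettes would implicate the promoters, while weakening only when other hairpins are expressed, wherever they are encoded, would implicate the silencing machinery.

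The likeliest explanation is that all four remain functional but compete for limited machinery, and I would run that comparison next.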